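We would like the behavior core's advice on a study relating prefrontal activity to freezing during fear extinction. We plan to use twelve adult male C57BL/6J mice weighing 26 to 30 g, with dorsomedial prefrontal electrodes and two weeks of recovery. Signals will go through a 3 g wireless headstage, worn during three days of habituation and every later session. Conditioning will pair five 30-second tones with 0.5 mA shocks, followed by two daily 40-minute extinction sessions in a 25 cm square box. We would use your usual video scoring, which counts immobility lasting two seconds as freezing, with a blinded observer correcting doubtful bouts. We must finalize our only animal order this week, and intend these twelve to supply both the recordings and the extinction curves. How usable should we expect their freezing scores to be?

What would make these scores usable? I need immobility to reflect fear equally well early and late in extinction. Two weeks should cover surgical recovery, wireless recording removes cable drag, and five pairings at 0.5 mA should produce clear freezing in this strain.

How do these mice differ from those the usual scoring suits? They carry between 3/30 = 10% and 3/26 = 11.5% of their body weight on their heads, before counting electrodes and cement. Over 40 minutes in a small, increasingly familiar box, that could encourage resting with the head supported. A two-second rule would count those rests as freezing, potentially most often just when fear should be declining.

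Doesn't habituation settle that? It should reduce novelty, but I can't assume three days removes fatigue. A normal baseline at the start of a session would not validate its final ten minutes either.

Would the blinded observer catch it? I would expect obvious sleep to be caught, but quiet rest under a load can resemble freezing closely enough never to be flagged. Blinding cannot remove an error shared by every animal.

Could the recordings separate the two? Prefrontal activity itself changes with movement and drowsiness, so rest could produce a convincing neural correlate of apparent freezing. Using those signals to define freezing would also be circular.

What do I advise, then? I expect usable scores for early tones, but would not rely on these twelve alone for the extinction curves. Inflated late scores are a substantial risk, though I can't say that they will occur or how large the error would be.

Because this is your only order, I would add about eight matched mice to undergo the same surgery and protocol without the headstage, giving you an extinction curve free of its load. I would also run habituation for the full 40 minutes and score immobility in both groups before any shock. If the loaded mice become disproportionately still late in the session, you can move to a lighter headstage before conditioning them.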